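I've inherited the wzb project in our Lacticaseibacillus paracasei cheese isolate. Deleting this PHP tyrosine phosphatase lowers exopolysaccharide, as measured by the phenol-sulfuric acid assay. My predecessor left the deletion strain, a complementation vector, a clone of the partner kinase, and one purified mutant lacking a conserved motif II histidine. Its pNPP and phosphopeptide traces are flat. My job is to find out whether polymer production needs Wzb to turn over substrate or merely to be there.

Suppose I put this mutant into cells and the polymer returns. I couldn't tell a structural role from leftover activity on the kinase. Losing a metal ligand can wipe out the signal on small substrates while leaving enough activity to strip the real partner during a long incubation. That warning rests on very little enzymology, with no confirmation in cells, but it is enough to make rescue ambiguous. My priority is a mutant that leaves the kinase phosphorylated.

I'll start by substituting alanine for the catalytic arginine in motif III, my best candidate. Histidine substitutions in motifs I and III will be backups, and I'll carry the inherited mutant along.

For substrate, I'll express the kinase's catalytic domain in E. coli and verify that it has phosphorylated itself. Each 50 µl reaction gets 5 µg of that, 5 µg of Wzb, and 1 mM manganese chloride at pH 8, and sits at 37°C for two hours. I'll optimize metal and pH on wild type beforehand, since at pH 7 even a healthy enzyme might look dead. Every set will include wild type, a tube without Wzb, and a tube with EDTA.

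Then I'll probe blots for phosphotyrosine and total kinase and calculate:

Fraction remaining = (phosphotyrosine / kinase with Wzb) / (phosphotyrosine / kinase without Wzb).

To qualify, a mutant must hold near one through the long incubation. One that matches wild type is disqualified, though I'd need earlier time points and less enzyme to say whether its rate is normal.

Finally, I'll give the deletion strain empty vector, wild type, or the qualified mutant, and measure polymer. I'll also confirm folding, Wzb levels, and the kinase's phosphorylation in cells. Low polymer despite intact protein will mean turnover is probably necessary. Restored polymer with a persistently hyperphosphorylated kinase will let me argue for a role beyond catalysis.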